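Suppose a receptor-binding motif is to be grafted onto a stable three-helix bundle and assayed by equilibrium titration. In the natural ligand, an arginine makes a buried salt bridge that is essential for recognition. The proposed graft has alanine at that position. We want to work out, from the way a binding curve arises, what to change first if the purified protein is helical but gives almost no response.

Start with the signal. For one-to-one binding at equilibrium, the response at free ligand concentration C is

Response = Rmax × C / (Kd + C),

where Rmax is the response at saturation. When Kd is far above C, this becomes approximately Rmax × C / Kd. A nearly flat trace is therefore what a weak interaction produces, however well folded the ligand is.

Next, relate Kd to the contacts. The standard binding free energy is ΔG = RT ln(Kd / 1 M). If removing a contact costs an amount ΔΔG, then

Kd without the contact / Kd with it = exp(ΔΔG / RT).

At room temperature, each 1.4 kcal/mol lost weakens binding about tenfold. Losing an essential interaction can thus push the whole curve beyond the concentrations tested.

Now ask which change addresses that loss. When a folded graft has a complete, clash-free interface and still binds poorly, single disulfides should be tried across the bundle, because a far-end pair can improve apparent affinity over tenfold in a three-helix design. Here, though, alanine occupies the place of an essential arginine. No distant crosslink can supply that side chain or its charge. The ordinary remedy of repairing the interface follows directly.

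First, restore the arginine in the model, and check that it can reach its receptor partner without collisions. If it cannot, shift the graft along the helix or choose a scaffold that presents it correctly.

Second, inspect the remaining interface for other omissions or clashes, and correct them.

Third, express the repaired design, purify the monomer, and confirm that it is still helical.

Fourth, titrate it alongside the alanine version and the natural ligand. Fix the assay if the natural ligand fails. Fit Kd only where the curve approaches saturation, and confirm a surface-derived value in solution before reporting it.

The next construct to order is the one with the arginine restored.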